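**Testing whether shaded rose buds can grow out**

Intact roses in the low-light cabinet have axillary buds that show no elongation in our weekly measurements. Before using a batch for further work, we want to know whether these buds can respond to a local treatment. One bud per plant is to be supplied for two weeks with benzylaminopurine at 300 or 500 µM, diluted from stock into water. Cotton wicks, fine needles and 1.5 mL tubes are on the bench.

Use the ordinary stem wick. Wicks become unreliable with sugar at 300 mM or more, which can crystallize on the cotton despite protection from drying and must be fed through a cut leaf rachis. These solutions contain a hormone at micromolar concentrations, roughly a thousand times lower, so that problem does not apply.

1. Mark a bud at the same position on each plant and record its length. Position affects readiness to grow, so it should not differ between treatments.
2. Prepare both hormone solutions and a control containing the same amount of stock solvent. Assign plants at random, so that differences in vigor do not favor one group.
3. Make a 0.5 mm hole through the stem about 5 mm below the marked node. This places the supply close to the bud while keeping the wound small.
4. Thread a wetted cotton wick through the hole and immerse it in a filled tube supported beside the stem. Capillary flow carries the solution to the tissue. Pierce and thread the controls identically, because wounding could itself affect growth.
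5. Cover the tube opening and exposed cotton to limit evaporation, which would change the concentration.
6. Refill as needed throughout the two weeks, checking that each wick is wet and still reaches the liquid. A dry wick interrupts the dose.
7. Measure the buds regularly and score outgrowth by a criterion chosen beforehand, so that every group is judged alike. Record the light level, since the conclusion applies to those conditions.
8. Compare each dose with the solvent control. This cytokinin should release most responsive buds, although cultivars may differ. If treated buds grow while controls remain dormant, the batch can respond. If neither group grows, check the stock solution, wick contact and plant health before proceeding.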